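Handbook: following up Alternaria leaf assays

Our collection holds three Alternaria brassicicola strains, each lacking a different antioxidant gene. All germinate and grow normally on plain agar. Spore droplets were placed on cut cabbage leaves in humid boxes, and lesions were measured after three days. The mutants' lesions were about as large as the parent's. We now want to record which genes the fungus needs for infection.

Matching lesions arise when a gene is unnecessary, but also when the assay hides its contribution. Detached tomato can mask Botrytis antioxidant defects, though evidence is thin, so check Alternaria directly.

1. Inoculate all strains simultaneously on several susceptible hosts, including attached leaves, because each may expose different defects.
2. Fit lesion size to strain, host and strain × host, accounting for run and plant. A supported interaction means reporting hosts separately.
3. Compare normal and oxidative-burst-impaired plants. The parent may benefit too, so only greater proportional improvement in mutants implicates host oxidants.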